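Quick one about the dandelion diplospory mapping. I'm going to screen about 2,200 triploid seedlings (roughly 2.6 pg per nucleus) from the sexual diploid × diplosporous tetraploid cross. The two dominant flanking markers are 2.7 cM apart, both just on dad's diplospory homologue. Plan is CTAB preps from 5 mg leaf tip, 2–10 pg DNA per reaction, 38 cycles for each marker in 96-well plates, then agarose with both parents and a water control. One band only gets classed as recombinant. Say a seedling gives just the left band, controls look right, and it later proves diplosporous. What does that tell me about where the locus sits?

The trouble is the template amount. At 2.6 pg per nucleus, 2–10 pg is only about one to four genomes, and each marker occurs once per triploid genome. By chance alone, a reaction will receive no target roughly 46% of the time at 2 pg and 2% at 10 pg. Extra cycles cannot fix that, and good control lanes won't reveal an empty sample well.

About 1,070 seedlings should carry both markers. Roughly 20–270 of those would show only the left band through dropout, and they would be diplosporous. You expect only about 30 true left-only recombinants, and only some of those would carry the locus.

Rerun both markers with about 10–20 ng of DNA, ideally with an internal amplification control, and use that amount for the screen. A confirmed left-only, diplosporous plant would put the locus to the left of its crossover, on the left marker's side.

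As planned, though, that seedling tells you essentially nothing about position, because it could easily be a nonrecombinant whose right marker dropped out.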